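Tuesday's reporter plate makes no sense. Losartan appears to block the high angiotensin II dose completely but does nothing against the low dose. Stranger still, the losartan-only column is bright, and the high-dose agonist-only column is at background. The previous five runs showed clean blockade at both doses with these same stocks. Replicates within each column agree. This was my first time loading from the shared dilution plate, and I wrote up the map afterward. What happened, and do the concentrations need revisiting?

Most likely the columns were swapped during loading or mislabeled on the map. Exchanging losartan-only with high-dose agonist-only explains both controls, and a reversed dilution plate could also explain the low-dose result, depending on your layout. After five clean runs, leave the concentrations alone.

- Compare the raw data with the dilution plate's layout, trying a reversed order first, then a one-column shift. Check the reader orientation too.
- If that doesn't fit, the dilution plate was probably filled differently, or you used someone else's columns. Ask whoever shares it.
- Repeat with your own fresh dilutions, writing the map first and marking A1 on both plates. Place controls asymmetrically so a reversal is obvious.

Exclude Tuesday's run even if you can reconstruct a convincing map.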